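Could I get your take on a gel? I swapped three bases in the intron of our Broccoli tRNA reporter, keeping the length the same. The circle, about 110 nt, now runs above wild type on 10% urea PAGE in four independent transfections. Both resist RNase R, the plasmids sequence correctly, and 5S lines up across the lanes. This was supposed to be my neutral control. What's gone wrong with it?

Probably nothing has gone wrong. A few substitutions can slow a tRNA intron circle without changing its junction, and my best bet is that you have a circle of the same length with a different shape. Small circles can retain considerable structure in urea because closure holds the pairing strands together, and three substitutions may alter that enough to shift mobility. A difference in base modification is also possible. Your replicates and 5S alignment rule out a lane artifact, and RNase R resistance supports both being circular.

A moved cleavage site, giving a slightly larger circle, is less likely, since the eukaryotic endonuclease is thought to place its cuts largely by measuring from the tRNA body. It could still happen if the bases lie in or near the bulge-helix-bulge motif, or create an alternative pairing with it, though even swaps in that helix can leave the cuts in place. Neither plasmid sequencing nor RNase R tests this, so for now record only that the mutant migrates more slowly, cause undetermined.

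The deciding experiment is to sequence both circles. Reverse transcribe the RNase R treated RNA, amplify across the junction with divergent primers that avoid the swapped bases, and Sanger sequence about eight clones each. Cloning helps because direct reads of such short products are poor. Expect a ladder of PCR products from the reverse transcriptase going round repeatedly. The two-lap product is worth cloning, as it covers the entire circle, including the primer sites.

Meanwhile, you could rerun the samples after heating in at least 80% formamide, on a prerun 8 M urea gel held at about 50 to 55°C. If the bands converge, it's conformation. A persistent gap is less informative, since a stable circle may stay partly folded even then, and a modification would remain. Don't size either against a linear ladder, because circles migrate anomalously and can even run as a doublet with a single junction sequence.

If the junction and length match, keep the control, provided its abundance and fluorescence are comparable to wild type. Compare abundance by northern with a probe to an unchanged region, since DFHBI-1T staining also depends on folding. If the junction has moved, or you need a structurally neutral control, put the swap in a predicted unpaired stretch away from the splice sites and Broccoli, and test two or three versions in parallel.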